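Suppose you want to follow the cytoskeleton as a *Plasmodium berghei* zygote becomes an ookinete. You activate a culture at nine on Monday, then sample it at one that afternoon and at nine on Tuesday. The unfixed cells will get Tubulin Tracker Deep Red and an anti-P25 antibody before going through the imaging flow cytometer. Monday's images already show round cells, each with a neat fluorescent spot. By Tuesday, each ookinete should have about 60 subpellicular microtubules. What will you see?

Tuesday's cells are intact ookinetes, so expect them to be nearly dark. The dye labels early zygotes but apparently cannot enter this stage, making assembly look like loss. Give them 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and then stain. Only some will show the peripheral array, so report that fraction. Compare patterns between days, because brightness also depends on dye entry. The evidence is thin and laboratories disagree, so stain an untreated portion too and see whether treatment makes the difference in your hands.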